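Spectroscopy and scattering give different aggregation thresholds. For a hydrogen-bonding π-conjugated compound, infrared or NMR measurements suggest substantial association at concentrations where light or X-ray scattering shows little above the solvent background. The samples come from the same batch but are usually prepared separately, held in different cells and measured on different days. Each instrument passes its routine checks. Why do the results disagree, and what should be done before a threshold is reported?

Most likely both are right, because they detect different stages of assembly. IR and NMR respond to local contacts, even in dimers, whereas scattering needs enough size, concentration and contrast to exceed the background. Separate preparation may add real differences through water, stabilisers, ageing or light exposure.

Before reporting a threshold:

1. Split one dilution series, spanning at least two decades, between the instruments on the same day. Match solvent, deuteration, temperature and thermal history. If the gap closes, handling was responsible.
2. Compare fresh with aged samples, and dark with light-exposed ones, by UV-vis-NIR. Electron-rich compounds can photo-oxidise, especially in chlorinated solvents, altering both spectra and assembly.
3. Check that the spectral change reverses on dilution. A concentration-independent bonded fraction suggests intramolecular bonding.
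4. Fit dimer, isodesmic and cooperative models, then calculate the expected scattering. If it falls below your detection limit, there is no conflict. Otherwise, check beam absorption, contrast and losses on filtration.
5. If doubt remains, use DOSY or vapour pressure osmometry to detect small oligomers.

Quote a critical concentration only if the data support cooperative growth, since gradual association has no true threshold. Otherwise, give the association constant and, separately, the concentration at which scattering becomes detectable, with solvent, temperature and uncertainty.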